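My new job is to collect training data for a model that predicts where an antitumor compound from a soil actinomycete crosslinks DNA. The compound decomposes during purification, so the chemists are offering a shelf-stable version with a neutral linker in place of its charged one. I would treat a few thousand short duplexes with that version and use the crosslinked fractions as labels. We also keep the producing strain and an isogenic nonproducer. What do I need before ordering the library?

I should first run the analog and the producing strain on two single-site duplexes, one that the natural compound crosslinks and one that it rejects. If I lack such a pair, I will find it with the strain.

It is tempting to expect the same pattern with weaker signals, but rankings can reverse. At pH 5, a mostly cyclized colibactin analog robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 barely crosslinks. A similar reversal here would teach my model false hotspots.

I will use subsaturating doses, include vehicle and nonproducer controls, and test the analog in both its own buffer and the culture medium. From a denaturing gel, percent crosslinking is 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). I will rank sites within each agent.

If the orders disagree in the shared medium, the strain supplies my labels. If they disagree only in the analog's buffer, I will drop that buffer. Wherever they agree, I will add central, reacting and flanking substitutions and map the reacting bases, ordering the analog library only if those match too.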